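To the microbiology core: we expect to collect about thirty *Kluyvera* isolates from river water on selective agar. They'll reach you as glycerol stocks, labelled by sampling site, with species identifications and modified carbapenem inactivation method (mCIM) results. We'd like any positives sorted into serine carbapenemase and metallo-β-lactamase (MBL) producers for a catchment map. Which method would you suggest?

The choice matters because your entry test packs many cells around little substrate. Under those conditions even a slow side reaction can run to completion. Adding a blocker then gives an ambiguous answer, since disabling the cells may spare as much substrate as disabling their enzyme.

Our usual next test, the EDTA version called eCIM, has that ambiguity. *Kluyvera* commonly carries chromosomal class A β-lactamases, so we suspect it could put nonexistent MBLs on your map. Limited evidence shows that *Citrobacter sedlakii* with only the class A enzyme SED-1 can be positive in both tests, perhaps because EDTA helps suppress the bacteria.

We suggest repeating the mCIM with imipenem and imipenem-relebactam disks, alongside known serine and MBL producers. A zone restored by relebactam supports a serine enzyme, though not necessarily a true carbapenemase. We'll interpret that with carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. Because some real MBLs come with low MICs and escape PCR, we won't exclude one until inhibitor testing is complete, and we'll sequence anything unresolved.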